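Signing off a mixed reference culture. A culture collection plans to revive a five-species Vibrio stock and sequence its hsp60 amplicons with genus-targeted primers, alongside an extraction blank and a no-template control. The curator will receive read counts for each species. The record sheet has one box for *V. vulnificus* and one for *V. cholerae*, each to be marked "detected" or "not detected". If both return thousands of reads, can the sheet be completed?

**Possible concern.** In mixed cultures, this assay gives these two species a larger share of reads than of cells. That matters when someone reports proportions or names the dominant member, and such work calls for checking against mixtures of counted cells.

**Diagnosis.** This sheet asks only about detection. An inflated share, whatever produces it, does not change which species a sequence came from. The ordinary reading applies.

**Action.**

1. Compare quality-filtered reads with curated, genome-derived references cut to the amplified region. Include both hsp60 copies for the two species.
2. Drop reads that fall below 90% identity to every Vibrio reference, to clear away off-target products.
3. Assign the rest to their closest species, combining the copies, and confirm that the matches are unambiguous.
4. Inspect the blank and the no-template control, as in any detection assay, to exclude contamination.

**Resolution.** With abundant, clearly assigned reads and clean controls, mark both boxes "detected" and sign the sheet. No abundance calibration is required.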